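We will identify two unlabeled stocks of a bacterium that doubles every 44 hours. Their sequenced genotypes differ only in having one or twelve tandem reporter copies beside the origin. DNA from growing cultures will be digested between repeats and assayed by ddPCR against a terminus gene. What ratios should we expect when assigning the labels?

Linked repeats sharing a droplet would be the usual concern, but your digest separates them. More interesting is the expectation of whole numbers, which leans on other species' replication speeds and so can make this organism seem more ordinary than it is. Its forks are probably slow, and one origin-proximal copy can read 1.3–1.7 against the terminus.

That causes mistakes when the competing answers lie close together, as one and two copies do. Yours differ twelvefold, and a bias below twofold cannot exchange them.

Run the assay as proposed, with the terminus reference. Expect one stock between 1 and 2, and the other at roughly 12–20. Label the lower as single-copy and the higher as the array.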